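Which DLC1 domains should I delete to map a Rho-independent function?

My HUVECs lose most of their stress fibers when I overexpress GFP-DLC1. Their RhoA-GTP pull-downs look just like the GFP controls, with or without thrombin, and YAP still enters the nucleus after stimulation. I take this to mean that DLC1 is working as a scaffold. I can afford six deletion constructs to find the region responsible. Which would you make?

Best answer: Hold the order, because you haven't excluded Rho. Endothelial DLC1 can shut down the response at the basal membrane while the cellular total looks normal. YAP can still enter the nucleus when this happens.

Look at that membrane by TIRF microscopy, using dT-2xrGBD, a sensor that relocates to endogenous active Rho. Express a little of it with GFP, wild-type DLC1 or GAP-dead R677E in cells on fibronectin-coated glass. Keep the GFP group, since R677E can be dominant negative.

Holding focus and angle constant, take frames every 10 seconds for 3 minutes before thrombin and 12 afterward. Subtract background and divide each footprint's mean intensity by its own prestimulus average. Compare constructs at 2 minutes in three or more independent experiments. The effect size is poorly established, so let a pilot set your cell numbers. Footprint tracking, vehicle and an inert membrane marker will expose movement artifacts.

If only the wild-type trace is flat, DLC1 is inhibiting Rho through its GAP activity, and your deletion series has lost its premise.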